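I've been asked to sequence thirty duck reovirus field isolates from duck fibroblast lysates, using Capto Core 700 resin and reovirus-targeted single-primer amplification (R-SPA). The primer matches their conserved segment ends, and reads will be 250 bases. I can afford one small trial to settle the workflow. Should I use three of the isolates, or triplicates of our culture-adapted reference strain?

Most people would ask whether the primer suits duck viruses, but it matches their segment ends.

The real choice is whether to calibrate on a stand-in. Doing so writes the stand-in's makeup into every later prediction. I remember that in expansion microscopy, a gel's swelling underpredicts the spacing of a trypanosome's surface microtubules, probably because different structures swell differently. The reference strain is my gel: I suspect it would promise too many viral reads, and I'd underprepare all thirty isolates.

I'll use the isolates. With avian reovirus in chicken cells, resin and R-SPA typically give field isolates only 1–5% viral reads, even when an adapted strain does well. Host rRNA depletion usually brings that above 50%, so it belongs in my default workflow, though duck cells need testing. I'll split each RNA and treat half, before reverse transcription, with probes matching duck 18S, 28S and mitochondrial RNAs, RNase H, DNase I and beads. Mapping both halves to host and virus should show whether the gain carries over.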